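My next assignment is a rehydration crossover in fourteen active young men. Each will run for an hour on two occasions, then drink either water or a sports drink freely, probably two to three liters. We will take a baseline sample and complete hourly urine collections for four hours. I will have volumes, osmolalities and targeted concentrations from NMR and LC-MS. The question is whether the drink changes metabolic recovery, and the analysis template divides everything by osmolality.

If I simply fill in the template, I risk calling dilution a recovery response. Should osmolality drop from 800 to 200 mOsm/kg, an unchanged reading would come out four times higher. Any osmolality gap between drinks would bias that comparison too.

So the raw concentrations come first. I will plot each against osmolality on logarithmic axes, once for all samples and again within each hour and drink. I want slopes near one. Anything confined to a narrow band with a slope near zero gets flagged. A few NMR metabolites can sit flat like that, possibly through volatility during preparation, background or contamination. Division misleads in all three cases.

I also need to know what is measurable. With this much fluid I could lose about a third of the analytes, probably because dilution brings their signals close to background. I will dilute a urine pool stepwise over our osmolality range, include water blanks, and see whether the normalized values hold level. Then I will examine the weakest peaks in the runners' samples, using a signal-to-noise ratio of 10:1 as the LC-MS limit.

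My first remedy will be to drop whatever is broadly unreliable in dilute samples, or both narrow in range and unrelated to osmolality. A true increase can cancel dilution, though, so an analyte that behaves in the pool but is flat in the men gets a review of its raw values and excretion first. Occasional readings under the limit can stay as measured. I will not divide filled-in constants.

Next I will compare measured osmolality between drinks hour by hour, since this bias vanishes wherever they match. I will also compare excretion, concentration times volume, for matching hours. Fewer differences will be significant that way, without the rest being disproved.

Only the analytes that clear these checks will go into the template.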